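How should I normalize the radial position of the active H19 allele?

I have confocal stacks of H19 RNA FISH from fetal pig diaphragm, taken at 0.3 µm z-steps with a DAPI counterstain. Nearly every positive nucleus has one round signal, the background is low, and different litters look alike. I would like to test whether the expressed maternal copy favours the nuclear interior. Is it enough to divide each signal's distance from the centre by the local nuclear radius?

An RNA FISH signal marks a concentration of RNA, and that concentration need not be at the gene. For H19 in fetal pig muscle, be prepared for roughly three in four single spots to lie away from both loci. No normalization repairs that. Clean backgrounds and agreement between litters do not help either, because RNA can accumulate away from its gene reproducibly.

You need to see RNA and locus in the same nucleus:

1. On undenatured, 3D-preserved material, hybridize a biotinylated H19 probe and develop it with tyramide, whose deposit withstands denaturation. Prepare an RNase-treated slide too. Nascent IGF2 is a suitable positive control in fetal muscle.
2. Give the sample another short permeabilization, denature it, and hybridize a differently coloured DNA probe covering IGF2/H19.
3. Take new stacks and select nuclei with two visible DNA signals.
4. Convert coordinates to micrometres and compute the centre-to-centre distance from each RNA spot to its closest allele, d = √(Δx² + Δy² + Δz²).
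5. Set your cutoff. Three of your z-steps make 0.9 µm, so about 1 µm is reasonable if the control falls within it.
6. Show the distance histogram and the proportion at a locus. Tally nuclei with multiple spots apart from the rest. Signal at both loci suggests biallelic expression, while remote extras or beaded trails suggest released RNA.

Should H19 consistently adjoin a locus, calculate radial position from that DNA signal. More likely, many spots will be remote. Do not assign those to the closest allele, which may not have made them. Use validated nascent IGF2 RNA to mark the paternal region, and take the untagged DNA signal as presumably maternal. This depends on imprinting having been established independently in your material.

Your existing stacks support only a result headed "radial position of the H19 RNA focus", with allele position stated as undetermined. Whether displaced RNA tends inward or outward is unknown, so you cannot adjust the values afterwards.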